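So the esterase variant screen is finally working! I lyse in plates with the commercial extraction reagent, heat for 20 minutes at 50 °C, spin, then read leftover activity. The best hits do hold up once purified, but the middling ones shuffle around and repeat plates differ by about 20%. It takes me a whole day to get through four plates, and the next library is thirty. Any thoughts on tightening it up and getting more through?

I'd first move the heat step into a thermocycler and score each variant as heated activity divided by unheated activity from the same lysate. That tackles the likeliest sources of scatter, uneven heating and variable expression.

- Heat 50 µL in sealed PCR plates with the lid heated, then cool straight to 4 °C. Use a gradient on parent lysate, diluted as for the screen, to find where it retains about 30%.
- Dilute lysates equally, about tenfold if signal allows, before heating. Extraction detergents can lower melting temperatures and distort rankings. The effect varies in size and direction between proteins, so check by heating purified parent with and without reagent. If it loses stability, switch to lysozyme and freeze-thaw, and repeat the gradient.
- Put six parent wells and two empty-vector wells on every plate, and normalise to the parent.
- Read initial rates with fresh substrate, subtracting spontaneous hydrolysis.

Try one plate of parent alone first, aiming for a CV near 10%. Edge patterns suggest heating or evaporation, while scatter before heating points to growth, lysis or pipetting.

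For throughput, freeze all the pellets ahead, borrow a 96-channel pipette, and read heated and unheated samples together in 384-well plates. Drop the post-heat spin if a trial plate ranks the same without it. Staggered batches should make eight to ten plates a day realistic. Screen once, then retest the top 10% in triplicate from fresh cultures, as closely matched variants will always swap places.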